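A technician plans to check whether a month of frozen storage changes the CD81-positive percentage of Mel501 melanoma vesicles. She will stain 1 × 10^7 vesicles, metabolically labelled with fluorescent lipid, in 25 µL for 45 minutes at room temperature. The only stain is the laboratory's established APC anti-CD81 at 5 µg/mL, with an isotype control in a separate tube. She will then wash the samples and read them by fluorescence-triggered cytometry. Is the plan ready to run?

Yes, it is. The reason to pause over a 25 µL stain would be CD63. On melanoma vesicles like these, at this input, at least one anti-CD63 antibody at 10 µg/mL gives a percentage about four times lower than it does in 100 µL. Doubling that antibody makes no significant difference, so its titration looks deceptively complete. A CD63 measurement would therefore belong in 100 µL, and an unfamiliar antibody or vesicle source would call for a comparison of the two volumes.

Her only marker is CD81, however, and she is using the established antibody on the usual vesicles. Under these conditions, CD81 percentages are comparable in 25 and 100 µL. Enlarging the reaction would raise her consumption from 125 ng to 500 ng per tube with no expected benefit.

She should count the labelled vesicles before each staining so that fresh and stored samples both go in at 1 × 10^7, and keep the washes and acquisition dilution the same on both days. She can go ahead in 25 µL as written.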